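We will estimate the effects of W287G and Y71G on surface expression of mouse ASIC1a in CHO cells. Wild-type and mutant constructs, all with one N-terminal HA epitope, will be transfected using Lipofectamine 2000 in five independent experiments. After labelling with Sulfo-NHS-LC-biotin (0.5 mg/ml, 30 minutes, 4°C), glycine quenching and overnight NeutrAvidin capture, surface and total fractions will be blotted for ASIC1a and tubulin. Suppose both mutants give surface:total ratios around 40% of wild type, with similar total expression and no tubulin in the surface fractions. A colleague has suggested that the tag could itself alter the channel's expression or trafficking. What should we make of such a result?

My first question is whether this channel suits the method. Surface biotinylation works on proteins with accessible extracellular amines, in cells whose membranes exclude the reagent. ASIC1a has a large ectodomain with many lysines, and neither substitution removes one. A conformational change could hide a few, but capture needs only one accessible biotin, so losing 60% of the recovery that way would take a drastic loss of labelling. That seems unlikely. The cold labelling limits endocytosis, and the absence of tubulin argues against leaky cells.

Then I come to the tag. The N terminus of ASIC1a is cytoplasmic and contributes to channel function, so an added epitope could plausibly shift expression or delivery. But all three constructs carry the same tag, and any common effect cancels when I compare mutant with wild type. To create this result, HA would have to cut delivery about two-and-a-half-fold in both mutants while sparing wild type. Y71 and W287 lie on the extracellular side, where the first transmembrane helix meets the base of the thumb, across the membrane from the tag. Disrupted packing there is a much simpler explanation than a selective interaction with HA. Similar total expression also argues against the mutants merely being scarcer or overloading the export machinery more heavily.

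I would therefore take the result at face value: both W287G and Y71G reduce the surface fraction of ASIC1a by about 60% in CHO cells, without appreciably changing total protein. That fits impaired folding or forward trafficking, although a steady-state measurement cannot distinguish those from faster removal from the surface. I would describe the constructs as HA-tagged, but I would not need an untagged series to accept this comparison.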